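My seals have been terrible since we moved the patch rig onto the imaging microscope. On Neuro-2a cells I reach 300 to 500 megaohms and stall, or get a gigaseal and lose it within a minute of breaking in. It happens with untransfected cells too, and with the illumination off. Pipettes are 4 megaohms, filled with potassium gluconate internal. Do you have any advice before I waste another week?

I'd suspect vibration or pipette drift from the new mounting. Watch a tip at high magnification for five minutes, touching the suction line as you normally would. It shouldn't blur or move more than about a micron.

If it shakes, check that the table floats, switch off the camera fan and slacken any cables leaving the table. If it creeps or jumps, tighten the holder, secure the tubing and bolt the manipulator to the same platform as the chamber.

If it's steady, check that the line holds pressure and replace the holder gasket, then try sealing with perfusion and heating off.

Failing that, use freshly filtered internal about 10 mOsm below the bath, and try the same cells and solutions on another rig to separate preparation from hardware.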